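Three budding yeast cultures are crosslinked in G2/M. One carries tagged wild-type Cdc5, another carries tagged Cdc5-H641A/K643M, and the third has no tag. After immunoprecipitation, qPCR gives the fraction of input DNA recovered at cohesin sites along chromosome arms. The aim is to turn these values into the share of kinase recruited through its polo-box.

Recovered DNA reflects background plus bound kinase, so (mutant − untagged)/(wild type − untagged) gives the fraction still bound. That fraction includes both other recruitment and any docking the mutation spares. Subtracting it from one therefore gives the polo-box share only if docking is abolished.

H641A/K643M removes just the phosphate contacts and spares roughly half to two-thirds of binding, although nearly all of it requires the polo-box. The calculation thus needs an allele that alters the peptide-binding cleft. Repeat it with W517F/V518A/L530A or W517F/H641A/K643M, at matched protein levels, after repressing a covering wild-type copy.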